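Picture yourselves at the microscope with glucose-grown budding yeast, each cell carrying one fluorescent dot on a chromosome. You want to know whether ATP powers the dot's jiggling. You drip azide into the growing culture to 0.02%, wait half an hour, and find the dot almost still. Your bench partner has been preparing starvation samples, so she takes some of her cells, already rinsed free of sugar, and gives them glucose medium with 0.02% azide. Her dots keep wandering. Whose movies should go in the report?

Both should, labelled as separate treatments, because how azide arrives is an experimental variable. You might expect washing to add stress and strengthen the drug. It actually weakens the effect, leaving about half as much slowing. Direct addition makes the cytosol more acidic, and that may be why. The link is only a correlation, and few particles have been examined, so trust the direction more than the size.

Here is what you do next. Split one culture and run both deliveries together. Dose one portion directly. Wash the other five times without sugar, then resuspend it in 2% glucose medium with 0.02% azide. Keep untreated, starved and washed-then-refed controls at the same medium pH.

At 30 minutes, measure ATP with luciferase, pH with calibrated pHluorin, and cell volume. Film every half second for a minute, take K from the ensemble mean square displacement slope over ten lags, and calculate 1 − K(treated)/K(untreated).

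Finally, match the acidification with sorbate and any shrinkage with salt. If either slows the dot equally, you can explain your movie without ATP loss.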